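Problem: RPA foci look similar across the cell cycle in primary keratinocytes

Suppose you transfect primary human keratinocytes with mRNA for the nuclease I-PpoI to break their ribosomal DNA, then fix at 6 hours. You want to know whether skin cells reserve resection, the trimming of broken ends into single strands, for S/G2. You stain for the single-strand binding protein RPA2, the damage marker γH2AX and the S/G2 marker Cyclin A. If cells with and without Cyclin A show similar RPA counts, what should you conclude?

The usual reading is that stage makes no difference, but one late image cannot show whether one group started first. In the U2OS and RPE-1 lines, I-PpoI mRNA produces resection that is largely restricted to S/G2 for 2 hours and begins reaching G1 by about 4. Keratinocytes cannot be assumed to share those times. If they behave similarly, though, your fixation would come after the clearest difference had passed, so the main task is to look earlier.

1. Prepare enough coverslips to fix at 0, 1, 2, 4 and 6 hours from a single transfection. Run a parallel set with catalytically inactive I-PpoI.
2. Stain all of them for the same three markers. Score γH2AX and RPA2 within and around the nucleoli, where the ribosomal DNA is located.
3. Separate Cyclin A-positive from Cyclin A-negative cells. Establish each group's background from the inactive enzyme, then calculate RPA foci per damaged cell.
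4. Choose the earliest time at which both groups are damaged and RPA rises above background in either. A sample with an undamaged group, or with no RPA in either group, cannot answer the question. Move slightly later or improve delivery.
5. If the groups are already equally positive at 2 hours, examine the 1-hour sample before ruling out an effect of stage.
6. Test whether the signal is resection. After I-PpoI cutting in the established cell systems, depleting the resection factor CtIP strongly lowers RPA foci. Mirin, which inhibits the nuclease MRE11, strongly lowers foci of RPA2 phosphorylated at Ser4/Ser8. Apply these tests to both your early foci and your late G1 foci.

Now set the chosen sample beside the 6-hour one. If the groups match from the first informative time onward, report that you detected no stage difference. If an early gap closes later, base your conclusion on the early sample and describe the late G1 signal on its own.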